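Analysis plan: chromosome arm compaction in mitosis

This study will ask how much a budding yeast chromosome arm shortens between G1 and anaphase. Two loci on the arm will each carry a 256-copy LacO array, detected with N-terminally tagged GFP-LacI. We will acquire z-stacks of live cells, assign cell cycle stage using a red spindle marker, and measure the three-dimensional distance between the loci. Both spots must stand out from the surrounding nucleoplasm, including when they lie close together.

The choice of reporter will largely determine whether these distances can be measured, so we will settle it first.

1. We will express GFP-LacI without a degron from the weak REV1 promoter. The obvious alternative is a HIS3-driven fusion to the CLN2 PEST degron, which lowers background about tenfold. In budding yeast, however, its spots are around 15 times dimmer than those of the weakly expressed stable protein, and its background is about the same. With such faint spots, a missed locus could be mistaken for two loci that have merged, exaggerating compaction.

2. We will inspect a few independent transformants and record both nuclear background and background-subtracted spot intensity. Low background alone will not qualify a strain, since equally dark nuclei can hold very different spot signals.

3. If an existing degron strain is proposed for use, we will image it alongside the stable version, again with a few transformants of each. The arrays, tag position and acquisition settings will be the same. The comparison will use cells matched for nuclear background at the low level planned for the study. We will replace the degron strain if the stable version is clearly brighter, and accept either if their spots are similar.

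4. We will fix the exposure and detection thresholds before comparing stages. Each spot will be fitted in three dimensions, and distances will be calculated from the fitted centers. In anaphase, we will measure each separated chromatid individually.

5. We will report the fraction of unresolved pairs at each stage alongside the distance distributions. Silently discarding them would remove the most compact arms from the analysis.

Strain construction will proceed with stable GFP-LacI under the REV1 promoter, and the same reporter will be used for every stage.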